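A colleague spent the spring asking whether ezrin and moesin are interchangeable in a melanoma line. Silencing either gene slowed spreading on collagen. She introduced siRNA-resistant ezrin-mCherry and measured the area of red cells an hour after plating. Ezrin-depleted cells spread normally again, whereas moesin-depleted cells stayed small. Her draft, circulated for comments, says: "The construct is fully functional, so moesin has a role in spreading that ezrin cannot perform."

The conclusion needs one more experiment, which is to put untagged ezrin into moesin-depleted cells. Correcting the ezrin knockdown shows only that the fusion is good enough for that task. Covering for moesin may take more activity, or a binding partner that mCherry obstructs. Native ezrin could therefore give the opposite answer in the very same spreading assay.

Use resistant, untagged ezrin and moesin in a vector that makes mCherry as a separate protein. Give each knockdown empty vector, ezrin, moesin or the existing fusion. Compare every rescue with both unrescued and control cells, and blot for ezrin so that a lower dose is not mistaken for interference by the tag.

If untagged ezrin restores spreading, it can replace moesin at that expression level. If it is adequately expressed and corrects its own knockdown, yet fails where moesin succeeds, a moesin-specific role in spreading is supported.

Meanwhile, the draft should read: "Ezrin-mCherry corrected loss of ezrin but not of moesin. The tag may limit substitution, and untagged ezrin has yet to be tested."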